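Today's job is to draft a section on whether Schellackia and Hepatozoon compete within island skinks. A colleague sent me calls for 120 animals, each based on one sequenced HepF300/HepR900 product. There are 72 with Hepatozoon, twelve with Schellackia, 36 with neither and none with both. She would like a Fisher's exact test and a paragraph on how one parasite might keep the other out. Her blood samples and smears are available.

Both parasites were scored from a single product per skink, and that could explain the empty cell by itself. This primer pair tends to amplify Schellackia at the expense of Hepatozoon, even when Schellackia is scarce in the blood. A double carrier would then read cleanly as Schellackia. Hepatozoon is in well over half these animals, so without any competition I would expect it in many of the twelve. Testing this table could turn a PCR artifact into an ecological finding.

I need to rebuild the table from her blood samples, blood being more sensitive than tail tissue. The twelve keep their Schellackia call, but their Hepatozoon entry becomes undetermined until I have run hemogregarine-specific HEMO PCR or melt-curve qPCR. Smears help in one direction only: gamonts prove a hemogregarine is there, while "not detected" needs an independent molecular negative.

Ideally the whole collection gets qPCR, which catches lighter infections and gives every group equal testing effort. I would normalize extracts to 10 ng/µl, run a plasmid series of 5 to 500,000 copies, and stop accepting signal where replicates start drifting more than a cycle apart. Controls will locate the melt peaks, and sequencing will verify any second one. I cannot compare loads in single and double infections this way, because both products add fluorescence.

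Afterwards I will line up all methods for each parasite, keep any verified positive, and state detected prevalence as P/N to (P+U)/N, where P is positive, U unresolved and N the total. Hepatozoon now stands at 60% to 70%.

Fisher's test waits for that table. Even then, the qPCR may favor Hepatozoon and overlook Schellackia, which would also mimic exclusion. Since the masking has little evidence behind it and no measured strength, I will put known mixtures through both assays before writing about competition.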